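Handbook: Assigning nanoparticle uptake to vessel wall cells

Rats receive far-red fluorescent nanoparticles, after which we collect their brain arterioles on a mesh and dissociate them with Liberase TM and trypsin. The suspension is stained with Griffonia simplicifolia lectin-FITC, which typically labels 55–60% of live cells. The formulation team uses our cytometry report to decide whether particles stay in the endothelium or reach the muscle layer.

The customary analysis, borrowed from mouse brain, treats particle signal in the lectin gate as endothelial uptake, but here that could reverse the conclusion. In these rat digests the lectin marks smooth muscle, and CD31-positive endothelium falls among the lectin-negative cells.

1. Run a pilot with lectin-FITC and anti-CD31-PE, because support for this pattern is thin and other labs report mixed results. Look for two single-positive clouds. Heavy overlap means lectin alone cannot assign cell type.
2. Add a viability dye and anti-CD11b in separate channels, since dead cells and particle-laden macrophages can distort uptake values.
3. Measure endothelial uptake in CD31-positive, CD11b-negative live singlets, because the lectin gate is likely to miss them.
4. Measure presumptive smooth muscle uptake in lectin-positive cells lacking both CD31 and CD11b, which excludes lining and myeloid cells.
5. Sort that population and check by quantitative RT-PCR that Acta2 and Myh11 are enriched over whole cortex and the antibody-positive cells, since staining alone does not establish identity.
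6. Repeat the pilot after changing lectin, enzymes or disease model, as binding may change.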